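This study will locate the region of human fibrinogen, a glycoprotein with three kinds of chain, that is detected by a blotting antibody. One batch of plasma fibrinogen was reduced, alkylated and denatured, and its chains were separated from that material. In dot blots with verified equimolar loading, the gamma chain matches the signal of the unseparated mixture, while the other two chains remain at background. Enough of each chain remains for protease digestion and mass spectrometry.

Analysis will proceed by subdividing the gamma chain alone. Negative subunits need further screening when separately expressed, folded constructs might differ in glycan processing or epitope exposure. Here the chains come from one unfolded preparation, retain their original glycans, and include one that accounts for the entire signal.

We will therefore digest gamma separately with two proteases, fractionate the products, and identify reactive peptides by mass spectrometry. Their overlap will define the candidate region, which we will check by competition against the undigested chain. The other chains require no further mapping.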